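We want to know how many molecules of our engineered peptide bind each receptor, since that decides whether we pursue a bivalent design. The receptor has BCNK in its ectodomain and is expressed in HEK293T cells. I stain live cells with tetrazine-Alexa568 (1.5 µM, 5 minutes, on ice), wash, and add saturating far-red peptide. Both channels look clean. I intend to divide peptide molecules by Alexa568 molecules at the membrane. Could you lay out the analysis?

On living cells, a tetrazine stain like yours may mark only about one exposed BCNK site in five. The reaction runs quickly for 1-2 minutes and then over ten times more slowly, so 1 − exp(−k[dye]t) with a solution rate constant overstates the yield. Your ratio could make 1:1 binding look like five peptides per receptor.

Forcing completion is unlikely to work. Yield grows less than proportionally with dye, cells can suffer above roughly 1.6 µM, and waiting or warming adds little. You need an independent denominator.

1. Add cytoplasmic eGFP to the receptor. Keep your staining recipe, using pre-chilled cells to limit uptake.
2. Titrate the peptide on this construct, since BCNK can weaken binding.
3. Incubate a dye aliquot with 500-fold excess BCNK for 30 minutes to remove tetrazine quenching.
4. At your imaging settings, measure all three fluorophores in solution by fluorescence correlation spectroscopy. Calculate brightness as B = count rate / particle number.
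5. Record equatorial sections of 15-40 cells in photon-counting mode, below detector saturation. Share one membrane mask across channels.
6. For each channel, compute N = mean counts / (pixel dwell time × B). Divide the eGFP result by 0.8 for nonfluorescent molecules, and correct the peptide result for its unlabeled fraction.
7. Take N(peptide) / N(eGFP) as your stoichiometry and N(dye) / N(eGFP) as labeling efficiency. Receptor density is N(eGFP) / (πw₀z₀), with w₀ and z₀ the lateral and axial focal radii.
8. Confirm that a known 1:1 fluorescent ligand at saturation gives 100% occupancy on the fusion without BCNK. Those cells should show negligible tetrazine staining. In BCNK cells, efficiency should not vary with expression.

Remeasure if you move the site or add peptide first, because either can change the yield. The one-in-five estimate rests on little evidence, and experience elsewhere is mixed, so let step 7 tell you whether it applies.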